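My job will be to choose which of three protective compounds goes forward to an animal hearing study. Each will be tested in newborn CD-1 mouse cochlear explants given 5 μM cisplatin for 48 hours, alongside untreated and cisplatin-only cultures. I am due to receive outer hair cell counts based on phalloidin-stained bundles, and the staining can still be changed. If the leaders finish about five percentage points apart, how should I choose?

These counts come from looking at the tissue surface and calling each bundle a cell. Yet in these explants, this cisplatin treatment leaves somewhat under a tenth of outer hair cells with a bundle and no detectable body. That could outweigh five points, and I don't know whether the compounds change the proportion, so a fixed subtraction won't help. I'll request myosin VIIa staining of bodies alongside phalloidin in every group, with counts over equal lengths at matched positions. I'll base the choice on cells that have both a bundle and a body.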